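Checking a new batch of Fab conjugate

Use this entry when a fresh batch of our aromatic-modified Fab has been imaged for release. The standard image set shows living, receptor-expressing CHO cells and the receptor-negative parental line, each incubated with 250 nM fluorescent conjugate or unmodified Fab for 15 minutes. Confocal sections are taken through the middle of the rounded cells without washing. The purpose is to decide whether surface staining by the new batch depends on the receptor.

Aromatic conjugates can bind without antigen on bare, cholesterol-rich synthetic vesicles, which then need PEG-lipid as a substitute for the glycocalyx. These images show living cells with their own coat, so no surface treatment is needed and the ordinary comparison applies.

1. Confirm that acquisition settings match and that no rims are saturated, because clipped signals conceal differences.

2. Choose at least 20 intact cells per condition in transmitted light. This avoids favoring bright cells and helps exclude damaged ones, which take up protein indiscriminately.

3. Divide each cell's perimeter intensity by that of the adjacent medium to allow for free fluorescent Fab.

4. Compare conjugate with unmodified Fab on the parental line. Reproducible excess staining here reflects off-target binding to cells and warrants checking the batch for aggregates or free dye.

5. Compare the conjugate across the two lines. Release the batch if expressing cells stain clearly while parental cells remain at the unmodified Fab's background, since that pattern demonstrates receptor dependence at the working concentration.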